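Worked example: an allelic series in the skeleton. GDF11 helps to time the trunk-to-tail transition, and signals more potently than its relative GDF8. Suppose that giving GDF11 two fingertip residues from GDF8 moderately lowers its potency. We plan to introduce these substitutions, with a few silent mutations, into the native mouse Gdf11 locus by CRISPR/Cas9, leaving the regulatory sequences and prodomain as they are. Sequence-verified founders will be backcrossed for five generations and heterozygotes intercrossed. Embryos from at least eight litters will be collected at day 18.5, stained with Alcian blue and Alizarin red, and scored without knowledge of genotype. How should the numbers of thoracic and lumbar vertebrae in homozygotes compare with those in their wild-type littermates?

I start with what the skeleton records, which is how much GDF11 signalling the posterior embryo experienced while its axis was being laid down. Weaker signalling delays posterior Hox expression and the trunk-to-tail transition, leaving more trunk segments. Wild types usually have thirteen thoracic and six lumbar vertebrae, null heterozygotes typically gain one thoracic vertebra, and nulls have about eighteen thoracic and seven to nine lumbar. Since losing one copy is already visible, I don't expect spare capacity to hide a moderate loss of potency in both copies.

Could reduced abundance give the same picture? It could, since the tissue responds to amount and potency together. The silent changes might affect splicing or translation, or the substitutions might affect folding and secretion. But to mimic a null heterozygote by themselves, they would need to cut output by something approaching half, and to hide the phenotype they would need to raise it substantially. With the native regulatory sequences and prodomain retained, and residues borrowed from a close relative with the same fold, neither seems likely. Circulating levels matter less still, because this patterning depends on locally produced ligand.

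I also ask what I would see if the substitutions did nothing. Both genotypes would have thirteen rib pairs, with occasional rudimentary ribs or variation at the lumbosacral boundary. That background could blur a small lumbar change, but would not produce a consistent extra rib pair that tracks genotype across eight litters.

I therefore expect a mild anterior transformation in homozygotes, most likely fourteen thoracic vertebrae instead of thirteen, with an extra pair of ribs and the lumbar count usually remaining at six. That adds about one presacral vertebra, resembling a null heterozygote and falling well short of the knockout, with the exact penetrance depending on how far potency drops.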